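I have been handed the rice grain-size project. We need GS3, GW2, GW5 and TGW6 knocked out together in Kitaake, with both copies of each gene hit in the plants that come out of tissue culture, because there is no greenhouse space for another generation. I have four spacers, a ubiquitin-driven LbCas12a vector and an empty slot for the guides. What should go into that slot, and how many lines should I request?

My first thought is a short repeat-spacer array, since Cas12a can separate the guides itself. But in stable rice lines, that would probably leave only a minority biallelic at all four genes, even with a dedicated ubiquitin promoter and ribozymes at both ends.

I need two features together. The guides get their own maize ubiquitin Pol II cassette, and every crRNA gets a hammerhead before it and an HDV ribozyme after it. I will join four such units by Golden Gate. Attaching them to the nuclease transcript would lose much of the benefit. The reason is unknown, so I should avoid improvising with the parts.

Other labs report mixed results, so I must check this here. I will request at least 30 independent lines, with callus kept at 32 °C, and use amplicon sequencing to call each site wild type, monoallelic, biallelic or chimeric. The fraction f biallelic at all four then sets later batches at ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of getting one.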